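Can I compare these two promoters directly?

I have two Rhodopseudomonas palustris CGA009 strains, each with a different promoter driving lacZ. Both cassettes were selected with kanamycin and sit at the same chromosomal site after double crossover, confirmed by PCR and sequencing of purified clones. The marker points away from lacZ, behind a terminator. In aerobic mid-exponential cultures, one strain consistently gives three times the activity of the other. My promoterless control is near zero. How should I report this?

Most people would subtract the promoterless background from density-normalized activities and report the ratio, and that is right here. Include a confidence interval from independent cultures.

Kanamycin becomes a concern in CGA009 when it must maintain a replicating plasmid. With some origins or cargoes, cultures grow despite having less than one plasmid per chromosome, which makes gentamicin the safer default. Your reporters are stably integrated, so daughter cells inherit them with the chromosome. You have no reason to swap markers or measure plasmid copies. Report the threefold difference for these growth conditions.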